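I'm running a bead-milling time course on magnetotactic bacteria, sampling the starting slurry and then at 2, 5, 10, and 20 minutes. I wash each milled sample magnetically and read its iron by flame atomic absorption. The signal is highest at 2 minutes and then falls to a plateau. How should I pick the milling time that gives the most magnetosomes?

Your early peak may reflect unopened cells. They stick to the magnet and retain nonmagnetite iron that longer milling would release into the washes.

Count cells at each time with a permeant DNA dye, dividing by the starting count to get u. Iron may exceed the free magnetosome value by a factor of 1 + ku/[f(1 − u)], with magnetite share f around 0.25–0.45 and relative cell recovery k between 0 and 1. Treat this as a rough range, and credit no peak inside it. Choose the shortest time giving about 99% lysis and a cell-free product under electron microscopy.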